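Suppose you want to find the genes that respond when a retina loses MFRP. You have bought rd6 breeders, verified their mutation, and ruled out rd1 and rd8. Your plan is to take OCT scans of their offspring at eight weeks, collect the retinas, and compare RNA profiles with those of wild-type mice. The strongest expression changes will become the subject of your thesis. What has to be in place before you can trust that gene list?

You need breeders tested for Pde6b rd10. Bought rd6 mice can carry it, and the rd1 test reads exon 7, missing this exon 13 change. Two carriers yield about one-quarter homozygotes, whose outer nuclear layer vanishes by six weeks. Your gene list would then largely reflect missing photoreceptors.

Sanger sequence exon 13 in each founder, and breed only those showing C alone at coding position 1678. Then do OCT at four and six weeks, watching for very thin or detached retinas that betray untested mutations. Only one colony underlies this warning, so check yours directly.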